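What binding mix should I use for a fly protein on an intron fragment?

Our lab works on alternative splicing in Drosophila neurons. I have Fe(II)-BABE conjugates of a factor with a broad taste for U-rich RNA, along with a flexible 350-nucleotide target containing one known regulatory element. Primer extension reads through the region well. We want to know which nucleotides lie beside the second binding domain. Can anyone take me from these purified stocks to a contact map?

A cleavage pattern records every place the conjugate sits, and on naked, unstructured RNA a broadly specific protein sits at many weak sites. That is why a fully purified reaction may give poor contrast. Dilute nuclear extract can sharpen it despite scavenging radicals, probably because other RNA-binding proteins take up those positions. The key choices are therefore about 9% extract and about tenfold more conjugate than RNA.

1. Heat the target briefly to 95°C and plunge it into ice.
2. Assemble reactions of about 33 µL with 0.1 µM RNA, 20 mM HEPES-KOH pH 7.4, 100 mM KCl, 2.5 mM MgCl₂ and 3 µL of splicing-competent nuclear extract. Include 1 mM ATP and 20 mM creatine phosphate, though their necessity is untested. Do not substitute reticulocyte lysate, whose catalase destroys peroxide.
3. Give parallel tubes 0.9 and 1.2 µM conjugate. Prepare a control containing the same extract and mock-conjugated cysteine-free protein.
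4. Hold at 30°C for 30–45 minutes, then on ice for 5–10.
5. Add fresh ascorbic acid to 5 mM and H₂O₂ to 0.025%, and leave on ice for 10 minutes.
6. Quench with an equal volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol. Purify the RNA and perform primer extension.
7. Equalize lanes using invariant background bands, then divide each band by its control counterpart. Score 2 and above as strong. Values of 1.2–2 are weak and variable, so replicate them.

The evidence is qualitative and limited to one protein and RNA, so your fly system may behave differently. Run a dose series with and without extract and choose the best repeatable ratios.

Finally, verify that your variants regulate splicing and that mutating the domain's binding face or the element removes the cuts. If many copies bind in shifting registers, strong cuts may be scarce, and a fragment with fewer sites is preferable.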